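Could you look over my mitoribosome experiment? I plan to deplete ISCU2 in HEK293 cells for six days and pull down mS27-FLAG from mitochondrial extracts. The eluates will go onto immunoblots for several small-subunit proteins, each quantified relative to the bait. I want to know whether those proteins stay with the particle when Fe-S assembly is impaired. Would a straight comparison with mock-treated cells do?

Your data come from antibodies recognizing proteins that travel with the bait, so the bands measure protein. ISCU2 depletion becomes a concern when such pull-downs are counted for ⁵⁵Fe, because accumulated iron may lift the counts despite real clusters. That varies from lab to lab, and calls for checking lysate and resin counts with and without knockdown. You aren't measuring iron, so use the straight comparison. Verify depletion, keep exposures in the linear range, and read a reduced partner-to-bait ratio as loss of that protein from the particle.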